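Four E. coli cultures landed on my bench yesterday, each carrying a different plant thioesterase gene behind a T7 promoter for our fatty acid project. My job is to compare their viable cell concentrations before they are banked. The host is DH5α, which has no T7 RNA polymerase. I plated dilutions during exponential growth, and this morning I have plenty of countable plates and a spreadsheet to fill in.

Overnight counts mislead when product stress delays colonies by different amounts in different strains. That calls for recounting to a plateau, which can take about five days. But my host cannot drive a T7 promoter, so these cells are simply carrying the genes and aren't overproducing fatty acids. With no product injury to recover from, they can be counted this morning. I'll choose plates with 30–300 colonies, calculate CFU/mL as colonies / (mL plated × dilution fraction), and enter those values as final.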